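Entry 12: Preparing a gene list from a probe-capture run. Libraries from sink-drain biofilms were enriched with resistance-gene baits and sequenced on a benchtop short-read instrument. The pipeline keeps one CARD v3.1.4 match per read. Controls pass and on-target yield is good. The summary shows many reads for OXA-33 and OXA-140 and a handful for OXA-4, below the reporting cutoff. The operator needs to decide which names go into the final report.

Likely cause: The three rows probably represent OXA-4 alone. This release stores two shortened duplicates of that 831 bp allele as OXA-33 (768 bp) and OXA-140 (705 bp). Enrichment supplies more reads but cannot break ties between identical sequences, so the cutoff may discard the correct name.

Remedy:

1. Before applying any cutoff, align the listed references with the entire OXA-1 family. Fold contained entries into the full-length allele that contains them, however few hits it received. Do not substitute OXA-1 because it is familiar.
2. Rerun the search, keeping equal best hits, and note the share of reads that tie.
3. Assemble each library and predict genes. Check reference coverage and runner-up matches, since a partial entry can also score 100% identity.
4. Map reads to the assembled gene and inspect the distinguishing bases. Keep any well-supported second variant separate.
5. Recount each read once against the complete gene, then apply the cutoff.

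Reporting: Give the family, allele and merged labels. If assembly does not recover the whole gene, mark OXA-4 as probable. Repeat the reference alignment whenever you change database release.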